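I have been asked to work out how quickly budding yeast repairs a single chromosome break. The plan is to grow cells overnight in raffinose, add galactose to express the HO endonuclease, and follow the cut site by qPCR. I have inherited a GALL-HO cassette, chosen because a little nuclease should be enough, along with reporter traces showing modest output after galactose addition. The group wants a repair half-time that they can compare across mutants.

A half-time needs a trustworthy time zero. If HO is made overnight, some cells will already be cut, arrested or repaired into an uncuttable form when I start the clock. So what matters most is expression in raffinose, and modest induced output tells me little about that.

In fact, GALL leaks more in raffinose than full-length GAL1, although it is about 50-fold weaker when induced. Without glucose repression through Mig1, silence depends on Gal80 inhibiting Gal4. Complete inhibition needs two adjacent Gal4 sites, and GALL keeps only one of the pair, which is the probable cause. I will start with single-copy GAL1 and check it as follows.

1. I will integrate each promoter as a verified single copy driving the same fluorescent protein. It must have no degron, since rapid turnover would hide weak leak.
2. I will measure steady-state fluorescence in every pre-induction medium, above all raffinose, and subtract the signal of reporter-free cells grown in the same medium.
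3. I will calculate leak as corrected uninduced signal divided by corrected, fully induced GAL1 signal.
4. I will follow induction and shutoff in single cells with a destabilized reporter, then take the tightest promoter that is fast, strong and uniform enough. GALL also fluctuates and fades after about 1.5 hours, which could spread out the cutting.
5. I will maintain the final HO strain on glucose and measure the fraction of cells with cut or altered sites, both after raffinose growth and in an uninduced control at the last time point. Fluorescence gives no cutting rate and can miss rare irreversible events, and rankings may shift in our strain.

If too many cells are affected early, I will shorten the raffinose growth or add a second control over HO activity. If GAL1 makes too much nuclease, I will try a shorter pulse or destabilized HO. Then I can fit repair curves.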